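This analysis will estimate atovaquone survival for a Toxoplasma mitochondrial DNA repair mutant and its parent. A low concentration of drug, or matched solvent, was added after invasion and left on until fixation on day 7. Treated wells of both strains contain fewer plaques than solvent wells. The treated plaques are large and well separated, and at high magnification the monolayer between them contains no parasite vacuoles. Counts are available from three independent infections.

A day-7 endpoint undercounts survival when living parasites grow so slowly in drug that they remain as vacuole clusters without clearing. That situation calls for longer incubation. Here the plaques are already large and no vacuoles lie between them, so there is no lagging population to wait for. We will use the day-7 counts. For each strain and infection, we will calculate 100 × treated plaques / solvent plaques, then compare strains with the independent infection as the unit of replication.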